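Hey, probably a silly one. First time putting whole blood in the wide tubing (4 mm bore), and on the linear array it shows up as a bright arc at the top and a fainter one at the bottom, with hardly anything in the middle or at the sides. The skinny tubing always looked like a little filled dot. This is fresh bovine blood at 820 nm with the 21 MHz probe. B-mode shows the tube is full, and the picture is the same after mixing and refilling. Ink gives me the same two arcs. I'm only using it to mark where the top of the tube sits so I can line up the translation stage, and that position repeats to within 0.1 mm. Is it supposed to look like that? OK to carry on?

Yes, it's supposed to look like that, and you're fine to carry on. The matching ink image and full tube on B-mode show that it comes from the imaging geometry, and 0.1 mm repeatability means your marker is doing its job.

The smooth interior of a wide tube produces mostly low frequencies, which a 21 MHz probe barely detects, so you see only the edges. The sides vanish because their sound travels sideways and misses the array. The bottom is fainter because light and sound are both attenuated through 4 mm of blood. In the skinny tubing, the edges were close enough to merge into a dot.

For lining up the stage:

1. Use the apex of the upper arc each time, with the same gain and speed of sound setting.
2. Remember that it marks the top of the blood, so the outer surface is one wall thickness higher.
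3. Remix if the blood has stood for hours, or just use ink, which saves handling blood at all.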